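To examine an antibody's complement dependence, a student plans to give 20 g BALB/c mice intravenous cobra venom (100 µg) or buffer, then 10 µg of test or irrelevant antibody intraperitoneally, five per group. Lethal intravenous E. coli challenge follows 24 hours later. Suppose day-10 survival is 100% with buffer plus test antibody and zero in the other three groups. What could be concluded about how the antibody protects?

My first thought is that protection disappears when complement is depleted, but I need to look at what is being injected. The plan says cobra venom, whereas the depletion reagent is cobra venom factor, a purified minor component. The purified factor consumes C3 and is generally tolerated by mice. Whole venom also contains neurotoxins, membrane-damaging cytotoxins and phospholipases.

Is there enough to matter? A dose of 100 µg in a 20 g mouse is 5 mg/kg intravenously, several times the lethal dose for typical cobra venoms. I would expect these mice to die within minutes to hours, before the bacteria are given. The venom-plus-irrelevant-antibody group cannot reveal this in day-10 survival figures, because the challenge would kill those mice anyway. Venom poisoning and loss of protection give exactly the same table.

If the wording is shorthand for purified factor, I am much less worried about direct toxicity, although this is a generous dose. Even then, removing complement could make the challenge effectively much heavier, overwhelming an antibody that works by another route. That is plausible for E. coli in blood, so the result would show that protection needs intact complement at this challenge dose, without proving that the antibody activates it or separating lysis from opsonisation.

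As written, I can conclude from the buffer groups that the antibody protects, but nothing about how. The student should check the reagent and not inject whole venom. I would use purified, phospholipase-free cobra venom factor at an established depleting dose, confirm low C3 at challenge, add a factor-treated group that receives no bacteria, and record when animals reach humane endpoints. If those unchallenged mice stay well and protection is still lost, complement dependence becomes a reasonable reading.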